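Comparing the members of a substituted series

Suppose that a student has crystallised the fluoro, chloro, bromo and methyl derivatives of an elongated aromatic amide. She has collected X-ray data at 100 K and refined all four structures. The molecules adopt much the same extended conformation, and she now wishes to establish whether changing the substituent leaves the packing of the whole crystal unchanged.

The customary approach is to run one comparison program and accept its verdict, but a partial resemblance can then pass for a complete one. XPac finds shared periodic arrangements, called supramolecular constructs. A set of alternate molecules can repeat in three dimensions, so a 3-D construct may account for only half the crystal. Mercury's Crystal Packing Similarity tool exposes such unmatched neighbours by overlaying a finite cluster. For long molecules, however, its default cluster of 15 can fit inside one double layer and miss a difference in stacking. The programs should therefore be used together.

First, run XPac on corresponding core atoms with the default tolerances. Examine any 3-D construct to establish whether every molecule belongs to it. This inspection matters more than the dissimilarity index, x, which describes matched molecules only.

Second, set Mercury to allow molecular differences, with tolerances of 20% on distances and 20° on angles. Compare at least 20 molecules, or 30 for very elongated ones if computing resources permit.

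Third, view the overlay. These cluster sizes are only a guide, so add molecules until the cluster extends beyond a double layer. Examine borderline mismatches to decide whether the tolerances are suitable.

Fourth, record the number matched beside the root-mean-square deviation (RMSD), which likewise excludes unmatched molecules. Compare the unit cells in a common setting and investigate any doubled axis.

A pair is isostructural when the construct includes all molecules and the enlarged cluster overlays completely. The student should then give x, the count, the RMSD, and the atoms and tolerances used. XPac alone supports only a shared 3-D construct. Where the programs disagree, she should describe the common subset or layer and how the remainder differs.

Her four derivatives make six pairs, each needing its own comparison. Even chloro and methyl analogues may pack differently, and two crystals that each share a layer with a third need not share the same one.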